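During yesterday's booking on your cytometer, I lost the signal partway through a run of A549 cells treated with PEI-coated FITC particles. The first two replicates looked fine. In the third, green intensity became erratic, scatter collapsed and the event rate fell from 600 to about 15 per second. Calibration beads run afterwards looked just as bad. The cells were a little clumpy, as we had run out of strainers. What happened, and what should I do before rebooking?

Most likely a cell clump partly blocked the sample probe or flow cell. The bad beads point to fluidics, with trapped air the runner-up.

1. Tell us now so we can clean and prime before the next user. Recovery after priming alone suggests air, while beads that still fail after cleaning may mean a service visit.
2. Wait for a passing bead check before rebooking.
3. Resuspend cells at about a million per mL in calcium-free PBS with 1% BSA and 2 mM EDTA. PEI encourages clumping, so lower the dose if viability is poor.
4. Get 40 µm strainers and filter just before loading.

Repeat the third replicate. Keep the first two if their scatter and fluorescence are steady against time.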